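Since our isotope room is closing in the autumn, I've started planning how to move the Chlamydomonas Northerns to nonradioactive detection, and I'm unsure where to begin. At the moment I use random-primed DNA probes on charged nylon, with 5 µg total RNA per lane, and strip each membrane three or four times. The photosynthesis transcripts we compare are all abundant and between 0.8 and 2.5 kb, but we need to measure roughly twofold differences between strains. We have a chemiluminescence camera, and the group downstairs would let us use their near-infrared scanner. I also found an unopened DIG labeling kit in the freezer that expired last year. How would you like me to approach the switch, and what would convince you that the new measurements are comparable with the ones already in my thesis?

I'd start with DIG-labeled DNA probes and your chemiluminescence camera. Your transcripts should be easy to detect, and you can keep your templates, nylon and 5 µg loading. Twofold differences are well within reach if the response is linear.

The expired kit is probably fine if it stayed frozen. Label one probe and compare spotted dilutions with the kit's labeled control. Check whether you also need anti-DIG alkaline phosphatase, blocking reagent and CDP-Star. Begin with about 25 ng/mL denatured probe in DIG Easy Hyb at 50°C overnight. Wash twice in 2× SSC, 0.1% SDS at room temperature, then twice in 0.1× SSC, 0.1% SDS at 50°C, going warmer if your GC-rich probes pick up rRNA. Use the antibody at 1:10,000 to 1:20,000, spinning it first to prevent speckles, and take several unsaturated exposures.

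Repeated stripping is the likeliest difficulty. Keep the membrane wet, probe the weakest target first, and repeat the detection after stripping to check for carryover. Avoid the alkaline stripping used for Southerns, which destroys RNA. Probing well-separated transcripts together or running duplicate blots will save rounds. If stripping or linearity remains troublesome, try near-infrared probes downstairs, which give a stable signal and let you read target and loading control in separate channels.

To establish comparability, run duplicate blots with 32P and DIG before the room closes, ideally using the thesis RNA, with three biological replicates per strain and the same loading control. Include a twofold dilution series from 10 to 0.625 µg. I'd be convinced if both target and control were linear around your working load, and the strain ratios agreed within about 20%, or your usual replicate scatter, without consistent compression. Compare normalized ratios, since raw intensities won't carry across methods.

Do the radioactive half soon, while there is time to repeat it, and freeze aliquots of one reference RNA to run on every future blot.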